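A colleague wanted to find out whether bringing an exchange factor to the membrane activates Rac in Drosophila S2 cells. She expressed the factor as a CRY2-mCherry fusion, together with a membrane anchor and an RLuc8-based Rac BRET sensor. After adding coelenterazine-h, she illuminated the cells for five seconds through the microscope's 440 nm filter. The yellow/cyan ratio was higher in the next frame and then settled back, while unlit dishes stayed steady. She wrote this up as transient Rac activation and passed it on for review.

RLuc8 with coelenterazine-h can be dimmed by light near 440 nm, raising a sensor's yellow/cyan ratio for up to about two minutes without any signaling. Her trace could reflect this effect, Rac activation, or both. The unlit dishes cannot separate them, because both depend on illumination.

Dividing the channels offers no protection when they dim unequally. Fractional losses of c in cyan and y in yellow scale the ratio by (1 − y)/(1 − c), so any greater loss of cyan reads as activation.

The essential revision is to repeat the experiment with a single 100 ms flash at 490 nm, using a narrow band that excludes the 440 nm region. Although CRY2 absorbs best near 450 nm, this flash can still trigger recruitment and signaling. About 55 µW/cm² is a sensible starting irradiance.

She should locate and focus on cells in the mCherry channel to avoid activating them early. She should then adjust irradiance multiplied by duration to the smallest dose that consistently shifts the red signal from cytoplasm to membrane. That movement is independent evidence that CRY2 has responded.

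Next, cells expressing the Rac sensor without CRY2 should receive the identical flash with substrate present, and their ratio should hold steady. She should also examine cyan and yellow individually. A sharp cyan drop that fades within two minutes deserves suspicion, but true increases in BRET also take light from cyan, so the verdict rests on the illuminated control.

If she has to keep 440 nm, she should use as little light as possible, measure how long that control takes to recover, and omit those frames. A short, dim flash might prove harmless. Support for 490 nm is narrow and comes from HeLa cells, so she needs these checks in fly cells, and again with any different luciferase, substrate, or photoreceptor. The claim about Rac should wait for the repeat.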